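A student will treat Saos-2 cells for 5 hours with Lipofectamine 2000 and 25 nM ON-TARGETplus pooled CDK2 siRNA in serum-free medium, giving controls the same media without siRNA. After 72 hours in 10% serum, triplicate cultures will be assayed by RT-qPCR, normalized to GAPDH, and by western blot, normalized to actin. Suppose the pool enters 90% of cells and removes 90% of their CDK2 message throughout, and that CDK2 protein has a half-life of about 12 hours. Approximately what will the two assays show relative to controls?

Both assays should read about 20% of control. The 10% of cells that escape transfection keep all their message, while the other 90% keep a tenth, giving 0.10 + (0.90 × 0.10) = 0.19.

The blot could lag behind if pre-existing CDK2 persisted. However, 72 hours is about six half-lives, so only around 1.6% of the original protein survives, adding roughly one percentage point to the final level. GAPDH and actin should remain adequate references for a change this large.

The simple estimate therefore holds: RT-qPCR should show about 19% of control message, a shift of roughly 2.4 cycles, and the western about 20% of control protein.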